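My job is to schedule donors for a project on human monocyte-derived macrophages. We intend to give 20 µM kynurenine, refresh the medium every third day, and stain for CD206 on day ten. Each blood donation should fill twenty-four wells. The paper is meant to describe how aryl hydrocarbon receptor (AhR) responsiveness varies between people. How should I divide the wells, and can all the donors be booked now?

Before counting donors, I need to know what would be varying. We are reading a late response to a compound that cells can process. Whenever a product does the signalling, differences in processing speed masquerade as differences in sensitivity to the starting material, and replication only makes the mislabelled number more precise.

Here a donor whose cells make little quinolinate from kynurenine could be classed as a weak AhR responder despite having a perfectly good receptor. In mouse macrophages, quinolinate is the likely mediator of the nine-to-ten-day CD206 rise, with NMDA receptors, Foxo1 and PPARγ as the proposed route. For human cells that is only a suspicion, and the timing may differ.

I'll therefore book a few pilot donors first. Their wells will cover vehicle, kynurenine and quinolinate, both metabolites at 20 µM, with and without UPF648 to inhibit kynurenine 3-monooxygenase. Two harvests, on days six and ten, in duplicate, make twenty-four. I'll save cells and medium for mass spectrometry to verify that quinolinate falls. If conversion matters, the inhibitor should disable kynurenine and spare quinolinate, and the cohort will need a quinolinate arm and conversion measurements for every donor. If the response survives a verified block, I'll test AhR dependence before booking the rest.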